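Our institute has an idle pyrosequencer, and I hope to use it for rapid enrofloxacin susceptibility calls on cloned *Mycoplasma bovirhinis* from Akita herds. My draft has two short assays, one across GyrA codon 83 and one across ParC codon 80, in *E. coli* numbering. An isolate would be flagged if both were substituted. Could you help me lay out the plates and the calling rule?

A pyrogram describes only the template that the PCR amplified. Most Japanese isolates carry a divergent homolog, parC′, usually in addition to parC, and about half of the double mutants have their Ser80 change only there. Your draft would leave them unflagged, although their genotype goes with high enrofloxacin MICs.

Add a third assay across Ser80 of parC′. Align the two homologs and place the amplification and sequencing primers where they differ, so that each well reads one gene.

Use DNA from log-phase cultures of your clones, and give each isolate three wells. On every plate, include PG43T for parC, HAZ2616 for parC′ and a water blank for each assay. In the type strain, the codons you want are GyrA 141 and ParC 87.

Export the three calls in separate columns, translating each codon so that silent changes are ignored. Set the spreadsheet to flag predicted low susceptibility whenever GyrA Ser83 is substituted and at least one of the two Ser80 wells also shows a substitution.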